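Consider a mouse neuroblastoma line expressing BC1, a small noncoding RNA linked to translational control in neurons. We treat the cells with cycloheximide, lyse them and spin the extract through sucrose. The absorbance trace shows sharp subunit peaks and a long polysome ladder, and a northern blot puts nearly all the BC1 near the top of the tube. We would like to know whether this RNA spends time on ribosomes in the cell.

That blot records whatever stayed together through dilution and hours of spinning. A loosely held RNA falls off along the way, while the ribosomes still give a beautiful trace. Be suspicious if its known protein partners run elsewhere.

The remedy is to cross-link the cells first, and here is the thing to remember: you may need far more formaldehyde than polysome protocols usually suggest. Start around 2% for 10 minutes at room temperature, and quench with 100 mM glycine. Such cells resist detergent, so also sonicate them on ice, in five 10-second bursts. Fixed polysomes survive this.

That dose has little testing behind it, so try 0, 0.5, 1 and 2%, and something higher. For each, divide BC1 at 40S and heavier by total BC1. Go up until that share plateaus, or stop at the last dose that lyses efficiently. Your peaks will broaden, and you should let them.

Finally, check that the partners follow BC1 while eIF3 stays concentrated at 40S, and confirm with an unfixed pulldown. What you can then claim is comigration, since fixation distorts absolute occupancy.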